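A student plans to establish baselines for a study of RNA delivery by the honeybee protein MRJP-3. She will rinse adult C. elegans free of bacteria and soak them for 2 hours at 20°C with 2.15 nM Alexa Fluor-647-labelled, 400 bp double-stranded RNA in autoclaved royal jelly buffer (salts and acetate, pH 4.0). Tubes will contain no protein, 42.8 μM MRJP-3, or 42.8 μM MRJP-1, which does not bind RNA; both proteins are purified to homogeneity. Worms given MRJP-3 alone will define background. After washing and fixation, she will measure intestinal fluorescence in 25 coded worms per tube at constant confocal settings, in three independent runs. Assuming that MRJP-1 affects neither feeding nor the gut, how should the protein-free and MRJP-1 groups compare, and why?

Soaked worms take in dissolved RNA mainly by pumping liquid through the pharynx, because the cuticle is a poor route of entry. Some of the ingested double-stranded RNA is then taken up by intestinal cells. The fluorescence left after washing therefore depends on the concentration and physical form of the RNA, how much liquid the worms swallow, and how well the gut retains it. A protein could change the signal by packaging the RNA or by acting on the worm.

MRJP-1 does neither here. It does not bind RNA and is assumed to leave feeding and the gut unchanged, so both groups encounter the same 2.15 nM free RNA, in the same buffer, for the same two hours.

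One might wonder whether a roughly 20,000-fold molar excess of protein could act without binding, by crowding the RNA or thickening the liquid. At roughly 50 to 60 kDa, however, 42.8 μM MRJP-1 is only about 2 to 2.5 mg/mL, or a quarter of one percent by weight. Substantial crowding generally needs tens to hundreds of mg/mL, so this amount should not appreciably alter how much RNA reaches the gut.

**The protein-free and MRJP-1 groups should therefore show about the same intestinal fluorescence**, within the variation between worms and runs. Both will probably be faint, because the RNA is dilute, at roughly 0.6 μg/mL, and the soak is short. They may lie only a little above the autofluorescence of worms given MRJP-3 alone. The student should subtract that background and compare group means across the three independent runs.

The protein-free tube gives the baseline for uptake of naked RNA, and the MRJP-1 tube shows what adding an equal concentration of a related, non-binding protein does. A signal above both in the MRJP-3 plus RNA group would then point to a specific effect of MRJP-3.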